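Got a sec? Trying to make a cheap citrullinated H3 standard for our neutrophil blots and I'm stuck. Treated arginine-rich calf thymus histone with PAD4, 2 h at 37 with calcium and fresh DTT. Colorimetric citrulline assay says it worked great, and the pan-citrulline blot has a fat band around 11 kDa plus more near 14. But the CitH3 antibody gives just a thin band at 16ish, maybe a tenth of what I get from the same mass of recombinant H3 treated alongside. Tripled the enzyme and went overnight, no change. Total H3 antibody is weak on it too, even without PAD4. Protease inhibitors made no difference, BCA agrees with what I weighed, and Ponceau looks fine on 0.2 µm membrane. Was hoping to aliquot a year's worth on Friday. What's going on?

Your PAD4 reaction is probably fine, and the bottle just contains little H3. "Arginine-rich" describes amino acid content, and this crude fraction can be mostly H4, H2A and H2B, which co-purify with H3. Your fat 11 kDa band fits citrullinated H4, the 14 kDa material fits H2A and H2B, and the thin 16 kDa band is the H3. BCA, Ponceau and the citrulline assay count all of them. Weak total H3 before treatment points the same way, and explains why more enzyme didn't help.

The runner-up is H3 that was clipped before you bought it, which inhibitors can't undo. That removes the tail epitope most CitH3 antibodies recognise.

To settle it, run untreated calf histone beside 0.1, 0.3 and 1 µg of recombinant H3 on a 15% gel, and blot with a C-terminal H3 antibody. A weak 16 kDa band alone means low H3 content, while strong lower bands mean clipping. An H4 antibody should light up the 11 kDa band.

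For Friday, I'd do the following:

- Make the batch from recombinant H3, using the 2 h conditions that already work. At 20 to 50 ng per lane, 100 µg gives at least 2,000 lanes, so it's still cheap.
- Keep a matched portion without PAD4 as your negative control.
- Stop with EDTA in excess over calcium, heat in reducing sample buffer, and freeze single-use aliquots at −80 °C in low-binding tubes.
- Run a dilution series beside a real neutrophil sample before aliquoting, so the standard falls in the linear range.

If you can't get enough recombinant H3 in time, the calf batch will do as a positive control if loading more gives a clean band. Label it as citrullinated mixed core histones with the lot number, so nobody takes its weight for H3. Lysate from ionomycin-stimulated neutrophils also works. Either way, treat the standard as a relative calibrator between blots, since you don't know what fraction is citrullinated, and save some aliquots to bridge to the next batch or antibody lot.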